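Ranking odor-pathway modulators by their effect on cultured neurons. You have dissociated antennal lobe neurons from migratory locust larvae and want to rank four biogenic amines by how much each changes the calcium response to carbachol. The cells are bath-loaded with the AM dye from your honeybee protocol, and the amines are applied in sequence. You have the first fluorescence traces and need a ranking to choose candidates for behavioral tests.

Load fresh dishes with Cal-520 AM (8 µM, 90 minutes, 30 °C) and verify the signal before ranking anything. Cultured locust neurons quickly compartmentalize and expel several common AM dyes, so a honeybee recipe may leave little cytosolic indicator and make later amines look inhibitory. Drift correction cannot repair this. Apply 5 µM calcimycin, an ionophore that bypasses receptors, early in some dishes and late in others. Weak responses implicate the dye, and weaker late responses suggest poor retention. The evidence is qualitative, so test your current dye too, keeping its traces if it passes.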